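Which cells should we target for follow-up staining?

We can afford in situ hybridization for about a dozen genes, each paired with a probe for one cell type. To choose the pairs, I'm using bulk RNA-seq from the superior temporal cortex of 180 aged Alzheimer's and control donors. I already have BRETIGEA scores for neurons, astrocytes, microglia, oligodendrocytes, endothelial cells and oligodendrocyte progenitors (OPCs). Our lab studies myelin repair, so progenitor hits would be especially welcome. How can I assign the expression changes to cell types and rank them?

Any assignment depends on the abundance estimate behind it, and your OPC score probably can't support one. In cortex like yours, BRETIGEA's OPC genes typically correlate at around 0.1, compared with 0.4–0.8 within the other lists. You could spend your probes on hits that disappear with another choice of markers.

Before ranking anything, get the median pairwise Pearson correlation for the first 100 markers of every type, using those figures as loose reference points. Then rebuild the scores 100 times from random selections of 50 of the first 500 markers (25 of 250 for OPCs) and see how well the versions correlate. Set aside types with both weakly related markers and shifting scores. You will probably keep everything except OPCs.

For those five, estimate proportions by digital sorting and model linear-scale expression with abundances, diagnosis-by-abundance interactions and your usual covariates, removing redundant terms if the proportions sum to one. The interactions suggest where expression changed, which adjustment alone cannot do. Most such hits fail to replicate, so favor pairs that recur in another cohort. OPCs may still matter biologically, but choose their candidates from single-nucleus data.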